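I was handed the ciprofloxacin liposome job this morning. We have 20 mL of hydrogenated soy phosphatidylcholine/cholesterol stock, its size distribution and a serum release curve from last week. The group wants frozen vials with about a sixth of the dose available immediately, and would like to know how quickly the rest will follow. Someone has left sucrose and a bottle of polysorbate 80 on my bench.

I need to swap that bottle for polysorbate 20 and test-freeze before committing the stock. Polysorbate 80 can leave agglomerated lipid even with sugar present. Brij 30 is my fallback.

I should also warn the group that surfactant mostly buys the immediate portion. The rest crystallizes on freezing and will probably emerge at about half last week's rate.

My best guess is 0.1% polysorbate 20, but it has little replication behind it, so I'll bracket it with 0.05% and 0.2%. I'll use 12.5 mg/mL drug and 90 mg/mL sucrose, mix, allow thirty minutes, and freeze 1 mL aliquots in liquid nitrogen. I need unfrozen and surfactant-free frozen controls too.

After thawing at room temperature and vortexing, I'll watch for half an hour and reject anything that settles or clouds. I'll choose by free drug measured promptly after thawing, since an earlier reading would miss most leakage. For the remainder, I'll take the free percentages at zero and thirty minutes in 50% serum at 37°C and report 100 × (R30 − R0)/(100 − R0).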